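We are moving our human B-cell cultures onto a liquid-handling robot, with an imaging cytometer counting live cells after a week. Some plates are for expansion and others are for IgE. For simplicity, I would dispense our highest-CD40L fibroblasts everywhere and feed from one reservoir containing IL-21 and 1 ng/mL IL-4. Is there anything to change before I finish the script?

Put only IL-21, at around 10 ng/mL, in the shared medium. Even your small IL-4 dose can cost viability and cell numbers, particularly on feeders rich in CD40L, so expansion plates should receive none.

Program a separate seeding step for IgE plates, with a single IL-4 addition titrated from 0.1 ng/mL. Give them abundant low-CD40L fibroblasts, roughly 4,000 per well in 96-well format, for better early growth. Feeder rankings may vary between labs, so have the robot run both types with and without IL-4 first.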